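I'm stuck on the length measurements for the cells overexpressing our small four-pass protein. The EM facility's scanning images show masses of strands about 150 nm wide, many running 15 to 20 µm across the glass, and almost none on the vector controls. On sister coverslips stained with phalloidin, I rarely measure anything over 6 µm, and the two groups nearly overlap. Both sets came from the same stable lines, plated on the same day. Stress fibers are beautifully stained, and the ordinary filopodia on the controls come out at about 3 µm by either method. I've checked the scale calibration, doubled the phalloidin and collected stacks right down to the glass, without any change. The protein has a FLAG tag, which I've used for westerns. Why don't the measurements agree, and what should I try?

The long strands probably contain little F-actin, so phalloidin shows only their bases or misses them. Some four-pass proteins induce such membrane tubes, and your matching control filopodia argue against a measurement error.

1. Stain with anti-FLAG and phalloidin, fixing first because antibodies can collapse live tubes. Long FLAG-positive strands with little actin would confirm it. Anti-FLAG can't score vector controls and needs permeabilization if the tag is cytoplasmic.
2. For both groups, try NBD-C6-sphingomyelin, since DiI can fill such tubes poorly. Fix in 4% PFA for 30 to 60 minutes, stain at 5 µM in PBS for 1 to 3 hours at room temperature, and rinse without detergent. Fluorescent WGA, about 5 µg/ml for 10 minutes before any detergent, is another option. Neither is guaranteed, so check lengths against FLAG or SEM.
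3. If strands are short or absent, PFA or Triton may be destroying them. Compare with live cells, using a fluorescent fusion if CellMask misses them, then try warm 4% PFA plus 0.1% glutaraldehyde, without detergent.

Measure both groups with a label that reaches the tips, or use the SEM images.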